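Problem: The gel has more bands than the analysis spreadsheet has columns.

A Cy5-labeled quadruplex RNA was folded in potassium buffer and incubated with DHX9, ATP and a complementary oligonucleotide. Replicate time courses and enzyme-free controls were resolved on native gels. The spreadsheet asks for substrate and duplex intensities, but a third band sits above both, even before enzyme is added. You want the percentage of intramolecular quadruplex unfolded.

The usual approach is to ignore the upper band and calculate duplex/(duplex + substrate), which credits all product to the intramolecular fold. However, the upper band may be an intermolecular quadruplex that supplies some or all of the duplex. Subtracting controls does not correct this.

1. Assign intramolecular (M), duplex (D) and intermolecular (H) bands using folded RNA alone, a duplex standard and lithium-annealed RNA, in which H should fade.
2. Divide each band by the total RNA signal in its lane to obtain m, d and h. Plot these over time, including zero points and controls.
3. Calculate the percentage unfolded as 100 × [1 − m(t)/m(0)]. Repeat for h to see which form feeds the duplex.
4. Credit the helicase only if m falls reproducibly further than with oligonucleotide alone. For apparent rates, fit declining fractions to c + A·exp(−kt).

If m stays level, report no detectable intramolecular unfolding and check the enzyme on a two-tetrad quadruplex. Such selectivity is only thinly documented, so examine each enzyme and substrate separately.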